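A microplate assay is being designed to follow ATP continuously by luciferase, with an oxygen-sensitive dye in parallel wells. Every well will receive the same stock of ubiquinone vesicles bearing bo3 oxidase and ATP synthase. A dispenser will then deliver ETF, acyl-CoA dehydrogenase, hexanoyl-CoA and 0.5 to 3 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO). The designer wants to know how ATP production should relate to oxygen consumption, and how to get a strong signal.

Oxygen consumption counts electrons, but ATP counts only those pumped protons that return through the synthase. Let J be the electron-pair flux, n the protons moved per pair, and h the protons needed per ATP. Approximate the leak as conductance L times protonmotive force Δp. At steady state:

nJ = h × (ATP rate) + LΔp

ATP rate = (nJ − LΔp)/h

Synthesis needs a minimum Δp. If L is so large that nJ/L falls below it, oxygen disappears but no ATP forms. Acyl-CoA supplies a modest J, leaving little margin.

ETF:QO dispensed onto finished vesicles provides J but apparently raises L, impairing synthesis at around 0.5 µM and above. Leak is an inference, and that threshold may vary. NDH-2 in the same detergent works at 1 µM, so tolerance must be established protein by protein.

To obtain J while keeping L small, incorporate ETF:QO before the detergent is removed:

1. Form 100 nm DOPC/DOPG/DOPE/cardiolipin liposomes (60:20:10:10 by weight) containing 15 nmol ubiquinone-10 per mg, in 10 mM HEPES pH 7.8 with 50 mM KCl.
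2. Chill 400 µL (10 mg/mL) on ice with 0.5% sodium cholate for 10 minutes.
3. Introduce roughly 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO successively. Incubate in 500 µL for 15 minutes at 4 °C.
4. Desalt cold, sediment for an hour at 100,000 × g, and recover in 200 µL.
5. Load wells at 32 °C with 3 mg/mL lipid, 2 mM ADP, 10 mM phosphate, 12.5 mM magnesium chloride and about 4 µM each of ETF and dehydrogenase. Inject substrate to 5 mM.

Now test each term. For L, compare ATP driven by NDH-2 and NADH in vesicles built with and without ETF:QO. For J, read substrate-dependent oxygen uptake. For the ATP rate, subtract matched gramicidin wells.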